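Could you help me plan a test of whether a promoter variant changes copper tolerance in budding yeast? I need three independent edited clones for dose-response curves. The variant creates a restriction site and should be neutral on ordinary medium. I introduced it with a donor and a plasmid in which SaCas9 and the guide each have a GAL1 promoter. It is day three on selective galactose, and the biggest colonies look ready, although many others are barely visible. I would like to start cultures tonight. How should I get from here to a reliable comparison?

Wait for the small colonies and build the experiment on those. Your two GAL1 promoters can recombine, which tends to produce big colonies with little editing. The likely reason is that these cells keep the marker but shed part of the editing system, while cells that retain it are slowed even by making a neutral edit. Tonight's cultures could leave you comparing the parent with itself and concluding that the variant does nothing.

1. Confirm both promoter copies on the map. With only one, mixed sizes would give you no reason to prefer small colonies.
2. Keep the plates at 30°C until day four or five. Use sparse plates, where neighbors are not limiting growth.
3. Pick twelve small, isolated colonies and log their sizes before restreaking. If the vector is untested, include several big ones to measure the difference in editing.
4. Amplify the locus with primers beyond both donor arms, digest to detect the new site, and sequence the clean positives. Size alone cannot certify a clone.
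5. Estimate the edited fraction p among the small colonies. Screening n = ln(0.05)/ln(1 − p) more, rounded up, gives a 95% chance of at least one further positive. If p were 0.25, that would be eleven. This covers only one clone, so continue until you have three from separate colonies.
6. Remove the plasmid and compare each clone with the parent without added copper. Lingering slowness suggests something else, such as a petite mutation or a cost of the edit, and needs explaining before you interpret tolerance.
7. Grow the three verified clones and the parent side by side across your copper series. Express growth relative to each strain's own control without added copper, then compare the concentrations that halve growth, treating the clones as your independent edited replicates.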